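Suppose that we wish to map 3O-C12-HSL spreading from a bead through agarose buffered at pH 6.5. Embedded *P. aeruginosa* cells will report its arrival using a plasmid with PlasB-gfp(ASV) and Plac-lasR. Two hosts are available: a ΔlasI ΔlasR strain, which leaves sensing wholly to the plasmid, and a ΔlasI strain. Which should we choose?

Alkaline hydrolysis of the signal is a familiar concern, but the mildly acidic buffer keeps it slow.

The more consequential issue is that one design depends on an untested substitute for a native gene. Transplanted parts need not retain their strength or speed, and deleting the original removes the fallback. Here, insufficient plasmid-made receptor would leave cells dark, suggesting that signal had never reached them. A slow reporter would likewise suggest slow spread.

In this species Plac-lasR can fail to give detectable activity, probably because its promoter works poorly. Choose ΔlasI, retaining chromosomal lasR, unless complementation is demonstrated. Because laboratories obtain differing results, compare both hosts after six hours with solvent or 1 µM signal.

Then calibrate the chosen sensor. GFP(ASV) may need about six hours to decay by half, so record its rise and fall under uniform dosing before interpreting arrival times. To convert brightness into concentration, do not presume saturation at 1 µM. Test a logarithmic range from 1 nM to at least 10 µM, confirm that it flattens, and concentrate further standards around the midpoint.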